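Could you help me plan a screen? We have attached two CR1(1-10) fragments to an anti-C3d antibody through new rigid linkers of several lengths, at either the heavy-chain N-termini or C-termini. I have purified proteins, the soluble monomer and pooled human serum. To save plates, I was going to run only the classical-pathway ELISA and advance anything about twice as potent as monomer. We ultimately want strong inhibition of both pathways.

Counting two domains as twice the potency is the usual approach, but it misses the largest gain these molecules offer. Paired CR1 units can give roughly 6 to 12 times the monomer's alternative-pathway potency, probably by engaging neighboring C3b molecules. The classical pathway shows no comparable synergy, so your screen could advance a linker that prevents this cooperation.

I would proceed as follows.

1. Titrate every construct in both pathways, with monomer on the same plate at identical serum dilution. Capture both plateaus.
2. Calculate R = IC50(monomer)/IC50(fusion) for each pathway, using moles of intact protein. R/2 gives the gain per unit.
3. Rank the pathways separately. Favor a high alternative-pathway R with a classical R near two. Expect C-terminal attachment to do better, especially in the classical assay.
4. If an alternative-pathway R is only 1 to 3, exclude clipping before blaming the linker.
5. Confirm the leaders by hemolysis.

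The range comes from one protein family and the mechanism is inferred, so let your own measurements set expectations for these linkers.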